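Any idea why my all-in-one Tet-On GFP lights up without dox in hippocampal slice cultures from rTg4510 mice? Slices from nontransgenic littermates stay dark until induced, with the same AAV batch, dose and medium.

The likely cause is the tTA that rTg4510 mice already carry. Their tau transgene is driven by CaMKIIα-tTA, a Tet-Off activator that binds tet operators without dox, so it also switches on your vector's TRE promoter. Nontransgenic littermates have no tTA and stay dark.

To confirm it, infect slices from tTA-only and tau-responder-only littermates. Only the tTA slices should glow without dox, mainly in excitatory neurons.

The fix depends on what you need:

1. If you only need a label, use a constitutive vector such as hSyn-GFP.
2. If you need timed induction, use a system independent of tet, such as tamoxifen-inducible Cre with a Cre-dependent GFP. Induce with about 1 µM 4-hydroxytamoxifen, and titrate the Cre virus down to limit background.
3. If you need reversibility, try a trimethoprim-stabilized DHFR degron fusion.

Lowering the AAV dose or using a tighter TRE won't solve it, because tTA is activating the promoter just as it should.

Bear in mind that adding dox also suppresses the tau transgene, so any comparisons you've already made with and without dox are confounded by changing tau expression.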